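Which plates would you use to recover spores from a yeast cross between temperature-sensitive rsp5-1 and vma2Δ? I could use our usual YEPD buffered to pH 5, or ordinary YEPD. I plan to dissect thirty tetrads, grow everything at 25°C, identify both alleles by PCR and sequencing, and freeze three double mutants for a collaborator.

Best answer: People often fear getting too few doubles, but thirty tetrads should contain about thirty, which leaves ample room for losses.

You would be putting a conditional allele on a medium chosen for its partner, and that can alter the phenotype by which it's recognised. Indeed, pH 5 YEPD lets rsp5-1 singles grow at 37°C, for unknown reasons, although doubles with a vma deletion grow very poorly. Someone scoring spores by heat sensitivity would mislabel the singles.

For that error to arise, some step must depend on cells failing at high temperature. Yours stay at 25°C and are identified from their DNA, so suppression has nothing to disguise.

Use your usual pH 5 plates, on which vma mutants grow best. Let the small colonies come up, genotype them as planned, and freeze three independent doubles.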